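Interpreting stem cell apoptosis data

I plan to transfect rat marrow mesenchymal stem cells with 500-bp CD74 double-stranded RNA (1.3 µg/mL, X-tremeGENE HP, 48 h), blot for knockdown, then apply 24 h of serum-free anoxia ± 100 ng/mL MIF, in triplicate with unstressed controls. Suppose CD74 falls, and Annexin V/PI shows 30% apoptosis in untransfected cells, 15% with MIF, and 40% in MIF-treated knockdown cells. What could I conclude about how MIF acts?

The length of your RNA matters here. Mammalian cells such as MSCs treat cytoplasmic duplexes longer than roughly 30 bp as viral, activating PKR, OAS/RNase L and interferon signalling. At about 330 kDa, your 1.3 µg/mL is roughly 4 nM, or two trillion molecules per mL. Assuming 100,000 cells per mL, even 1% delivery gives around 200,000 duplexes per cell, ample to trigger those sensors. Dicer processes long duplexes inefficiently in these cells, whereas translational arrest begins within hours. Your cells would therefore enter anoxia after nearly two days of antiviral stress, which itself promotes apoptosis. CD74 could fall through general translation arrest and RNA degradation, so the blot would not establish specific silencing.

The numbers also leave room for this. If knockdown merely removed protection by added MIF, apoptosis should return to about 30%, yet you see 40%. Loss of endogenous MIF signalling could explain the excess, but so could RNA toxicity. If transfection raised stressed apoptosis to 55%, which is plausible, MIF would still be delivering its full 15-point benefit. Without stressed knockdown cells lacking MIF, you cannot distinguish these readings, and unstressed controls could miss sensitisation to anoxia.

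You could conclude that MIF reduces apoptosis in untransfected cells, but not that it acts through CD74. Repeat with two independent 21-nucleotide siRNAs at roughly 10 to 20 nM, alongside non-targeting and reagent-only controls, each stressed with and without MIF. Check that interferon-responsive genes stay quiet. Losing MIF protection only with CD74 siRNAs, ideally restored by siRNA-resistant CD74, would support CD74 dependence.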